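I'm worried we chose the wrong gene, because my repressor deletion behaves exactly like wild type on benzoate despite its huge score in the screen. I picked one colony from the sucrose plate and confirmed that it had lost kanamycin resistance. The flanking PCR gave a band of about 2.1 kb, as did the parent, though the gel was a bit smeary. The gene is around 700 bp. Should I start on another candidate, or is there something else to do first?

Don't change candidates yet, because your colony is almost certainly wild type. Losing 700 bp should shrink the band from 2.1 kb to about 1.4 kb, which would be obvious even on a smeary gel. The second crossover can either leave the deletion or restore the original gene, and both outcomes are sucrose resistant and kanamycin sensitive.

Go back to the sucrose plate and patch 16 to 24 colonies with and without kanamycin. Run colony PCR on the sensitive ones, with the parent and a no-template control alongside. Ideally, use primers outside the homology arms, and allow enough extension time for the 2.1 kb product. For a cleaner gel, suspend a barely visible amount of cells in 50 µL of water, heat at 95 °C for ten minutes and use 1 µL. Up to about half should be deletions, although the ratio is often skewed.

Restreak two or three that give only the 1.4 kb band, sequence the junction and confirm that primers inside the gene give no product. A colony with both bands is mixed or still carries the plasmid.

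If they're all wild type, first check that the plasmid really carries the deletion. Then repeat the counterselection from a few independent integrants, preferably including one that crossed over in each arm, and screen about 48. Pick small colonies too, as the mutant may grow more slowly. You could also enrich on benzoate before plating, since the screen predicts an advantage there, but this can select spontaneous mutants as well. Replacing the gene with a resistance marker is the fallback.

Test the confirmed clones against the parent at the screen's benzoate concentration, watching lag as well as growth rate. If they still look alike, try a 1:1 competition, since a modest advantage compounds in a pooled screen. If the parent can't use benzoate and a true deletion barely grows, a second repressor may also be limiting, so try deleting a weaker regulator hit linked to the pathway, both alone and together with yours. Otherwise, I'd only move on if the competition also shows nothing.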